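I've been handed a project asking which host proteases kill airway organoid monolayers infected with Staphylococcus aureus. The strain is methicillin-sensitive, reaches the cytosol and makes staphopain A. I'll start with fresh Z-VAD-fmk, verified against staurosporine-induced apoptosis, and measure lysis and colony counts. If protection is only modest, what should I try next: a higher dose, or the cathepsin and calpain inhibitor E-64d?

A dud batch would be everyone's first thought, but the staurosporine check excludes that.

Either option blocks a range of enzymes. The wider it gets, the more contributors can be mistaken for my intended one. I remember that ranolazine blocks its sodium current in mouse heart cells yet moves impulse duration the wrong way, probably through other currents. My extra target would push in the flattering direction: the bacterium has its own lethal protease, and blocking it would look like finding a host pathway.

Z-VAD-fmk inhibits purified staphopain A, and E-64 does so more strongly, so better rescue by either option would be ambiguous. The enzyme promotes apoptosis-like epithelial death without affecting early counts. Its importance in organoids is only my suspicion, so my next step should be to run drug and vehicle against wild-type, staphopain-deficient and complemented strains. I'll wait for measurable lysis with the mutant, subtract uninfected values, and calculate protection as 1 − (drug/vehicle). Whatever persists implies another target, and I'll use knockouts to ask whether caspases are responsible.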